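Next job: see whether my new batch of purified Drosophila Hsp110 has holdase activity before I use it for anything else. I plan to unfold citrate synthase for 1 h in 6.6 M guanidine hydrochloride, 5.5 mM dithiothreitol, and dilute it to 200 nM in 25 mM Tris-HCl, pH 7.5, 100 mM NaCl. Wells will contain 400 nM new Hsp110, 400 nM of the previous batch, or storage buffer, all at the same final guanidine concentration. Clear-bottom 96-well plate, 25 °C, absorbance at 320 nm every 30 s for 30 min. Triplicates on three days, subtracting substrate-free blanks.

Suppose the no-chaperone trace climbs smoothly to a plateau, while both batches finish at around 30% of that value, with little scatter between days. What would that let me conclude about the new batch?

The new batch has holdase activity, and under these conditions it performs about as well as the previous batch. At a twofold molar excess over citrate synthase, each suppresses the final aggregation signal by about 70%.

The smooth rise in the buffer wells shows that the substrate aggregates properly and gives a usable reference. Guanidine is matched and the reference contains storage buffer, so neither explains the protection. The substrate-free blanks account for any scattering by the Hsp110 preparations themselves, and agreement over three days makes a mixing or pipetting accident unlikely.

The comparison between batches is also informative because protection is incomplete. Had both traces been flat, an excess of chaperone could have concealed a weaker preparation. With 30% of the signal remaining, there is room to see a difference, and a batch that had lost much of its activity would be expected to finish noticeably higher than the old one.

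For the batch record, I'll average the blank-subtracted triplicates, express each 30-minute value as a percentage of that day's no-chaperone value, and give the mean and spread across the three days. The entry will read: "At 400 nM, the new Hsp110 reduces light scattering by 200 nM citrate synthase by about 70%, comparable to the previous batch." It passes the holdase check, and I can go ahead and use it.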